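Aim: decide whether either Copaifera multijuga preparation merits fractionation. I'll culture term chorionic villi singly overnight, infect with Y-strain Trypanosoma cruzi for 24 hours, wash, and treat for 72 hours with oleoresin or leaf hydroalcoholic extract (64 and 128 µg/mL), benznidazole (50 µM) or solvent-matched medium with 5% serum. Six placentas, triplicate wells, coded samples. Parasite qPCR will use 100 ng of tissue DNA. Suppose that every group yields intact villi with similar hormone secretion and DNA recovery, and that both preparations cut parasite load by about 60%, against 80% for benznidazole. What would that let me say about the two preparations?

My first question is whether less parasite DNA could just mean damaged tissue that supports fewer parasites. To explain a 60% fall, the damage would have to be substantial, yet the villi are intact, secrete hormone normally and yield similar DNA. With a fixed DNA input and a solvent-matched control, I can reasonably set that aside.

Could plant material be inhibiting the PCR? A 60% fall is only about 1.3 cycles, and leaf polyphenols can inhibit polymerase. But they would have to persist through tissue collection and DNA purification, and two chemically different preparations would have to interfere about equally. That seems unlikely, and spiking a few DNA samples would check it cheaply.

I also know that qPCR counts DNA from dead parasites. That would tend to understate killing, so it cannot create the reduction, and benznidazole's 80% shows that the assay registers a drug effect within 72 hours. It does leave me unable to separate killing from slowed replication.

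I could therefore say that both preparations reduce T. cruzi burden in already infected term villi, at concentrations causing no evident tissue injury, and that both merit fractionation. Their effect is smaller than benznidazole's under these conditions, but that does not rank potency, because the active compounds may be minor components of the mixtures. I could not yet choose between them, claim cure or prevention of congenital transmission, or say whether they act on the parasite or through the host. I would fractionate both, following activity and tissue toxicity together.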